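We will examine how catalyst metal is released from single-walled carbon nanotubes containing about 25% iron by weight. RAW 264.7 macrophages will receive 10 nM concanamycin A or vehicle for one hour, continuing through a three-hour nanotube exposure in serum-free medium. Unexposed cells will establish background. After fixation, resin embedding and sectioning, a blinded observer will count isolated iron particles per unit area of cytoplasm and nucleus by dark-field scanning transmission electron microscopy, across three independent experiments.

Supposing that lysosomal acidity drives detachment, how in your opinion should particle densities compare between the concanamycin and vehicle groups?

Concanamycin A inhibits the vacuolar proton pump, and 10 nM with an hour of pretreatment should keep lysosomes from acidifying throughout the exposure. If acidity releases the iron, treated cells should leave more of it on the nanotubes.

Counts would also fall if the drug stopped the cells taking up nanotubes. However, engulfment depends mainly on actin remodelling and precedes acidification of the phagosome. Pump inhibition can slow receptor recycling and later trafficking, but four hours at this dose is unlikely to reduce loading enough to mimic a substantial block of detachment. Any modest reduction would push in the predicted direction, and a gross failure of uptake would be evident in these same sections as an absence of intracellular bundles.

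Isolated iron particle density should therefore be clearly lower with concanamycin than with vehicle, in the cytoplasm and, to the extent that particles reach it, the nucleus. Treated cells should lie closer to the unexposed background while still containing nanotubes with their iron attached.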